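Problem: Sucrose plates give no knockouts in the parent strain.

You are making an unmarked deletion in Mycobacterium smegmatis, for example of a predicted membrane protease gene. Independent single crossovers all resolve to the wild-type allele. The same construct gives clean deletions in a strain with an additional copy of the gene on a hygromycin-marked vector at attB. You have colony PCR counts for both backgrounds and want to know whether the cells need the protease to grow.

Likely causes: Either the null cannot grow, or it can grow but is lost during isolation. Allelic exchange requires it to form, hold its own among wild-type cells and withstand counterselection. An additional copy could help at these stages, so your counts cannot distinguish the two causes, however significant the difference.

Remedy: Try to replace the attB copy with an empty vector in the deleted strain.

1. Verify that the native gene is gone and that the only intact copy lies at attB.
2. Prepare a kanamycin-marked vector for the same site in two versions, one empty and one carrying the gene. Transform equal amounts into the same batch of competent cells.
3. Select with kanamycin on the medium and at the temperature you care about. Omit hygromycin, which would select for keeping the resident copy. Keep the plates long enough for late colonies to appear.
4. Patch to find hygromycin-sensitive clones. Exclude those resistant to both drugs, which probably still carry the gene.
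5. Use PCR and a Southern blot to verify replacement and to show that the empty-vector clones have no intact copy anywhere.
6. For each vector, calculate verified swaps per microgram of DNA.

Reading the outcome: Comparable yields show that the protease is dispensable under those conditions. Passage a null without antibiotic and screen for vector loss to get the unmarked mutant. Measure its growth and complement any defect.

If swaps occur only with the gene-carrying vector, essentiality is well supported, and regulated depletion can back it up. If nulls are very scarce, sequence them for suppressors. If neither vector replaces the resident one, the test says nothing about the gene, and you should use depletion instead.

While the test is pending, give the counts and state that deletion was achieved only with a second copy present, leaving essentiality unconfirmed.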